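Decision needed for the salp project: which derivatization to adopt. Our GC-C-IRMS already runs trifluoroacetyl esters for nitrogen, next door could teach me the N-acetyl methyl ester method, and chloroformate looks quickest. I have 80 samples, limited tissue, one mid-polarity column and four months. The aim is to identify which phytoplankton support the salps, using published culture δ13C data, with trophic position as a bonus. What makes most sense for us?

I would use N-acetyl methyl esters (NACME). Carbon is your priority, and this method adds little derivative carbon, keeping correction errors small. The derivatives are stable, suit a mid-polarity column and also work for nitrogen, and you have a teacher next door.

Spend the first three weeks validating it on standards and spare salps, then allow eight for carbon, leaving the rest for repeats and nitrogen.

- Remove the guts so that you measure assimilated food, then freeze-dry. Salps are salty and protein-poor, so try 5, 10 and 20 mg before committing samples.
- Add norleucine and hydrolyse in 6 M HCl under nitrogen at 110 °C for 20 hours. Desalt by cation exchange, and keep half the hydrolysate frozen.
- Methylate in acidified methanol at about 75 °C for an hour, then acetylate with acetic anhydride, triethylamine and acetone (1:2:5) at 60 °C for 10 minutes. Evaporate gently, as the derivatives are easily lost.
- Derivatize known amino acid standards with every batch, using the same reagent lots, to correct for added carbon and fractionation. Aim for about 0.5‰ repeatability and clean threonine, valine, leucine, isoleucine and phenylalanine peaks.

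If that isn't working by week four, fall back on trifluoroacetyl esters. They give publishable carbon data, but with larger corrections and fluorine damage to the combustion reactor. Chloroformate is attractive when preparation limits throughput, but instrument time will probably limit you, and its variable yields would need validating without local help.

Before starting, check that the published cultures separate each pair of your candidate phytoplankton using those five amino acids, and expect broad groups at best. Diatoms and prasinophytes can overlap without isoleucine, so if you need that contrast, make sure the references include it and your column resolves it from leucine. Mean-centre both datasets over the same amino acids and, if possible, run a material also measured by the source laboratory, since centring won't remove offsets specific to individual amino acids.

For trophic position, run glutamic acid and phenylalanine δ15N on your 15 to 20 largest samples afterwards, because nitrogen needs several times more material.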